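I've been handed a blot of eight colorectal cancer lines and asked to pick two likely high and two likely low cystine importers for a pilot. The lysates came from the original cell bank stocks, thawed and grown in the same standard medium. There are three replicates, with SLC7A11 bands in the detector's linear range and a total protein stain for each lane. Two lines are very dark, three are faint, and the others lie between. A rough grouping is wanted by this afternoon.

Can I let abundance stand in for transport here? That becomes unreliable when SLC7A11 has been added to a cell from a construct. The extra protein tends to give less uptake for its band, probably because it has to compete for SLC3A2 on the way to the surface. If I were comparing a transduced line with a natural one, I would need uptake measurements to match them.

These eight are original bank stocks, though. Every band comes from the line's own gene, so there is no added protein to raise that concern. Among unmodified cancer lines, abundance broadly follows cystine uptake, and broad groups are all I need.

I'll read the blot in the ordinary way. I'll subtract local background, divide each band by its lane's total protein signal, put the replicates on a common scale and average them. The two darkest lines will go forward as likely high importers and the two faintest as likely low. I'll describe these as predictions from expression, avoid making much of near ties, and send the names today.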